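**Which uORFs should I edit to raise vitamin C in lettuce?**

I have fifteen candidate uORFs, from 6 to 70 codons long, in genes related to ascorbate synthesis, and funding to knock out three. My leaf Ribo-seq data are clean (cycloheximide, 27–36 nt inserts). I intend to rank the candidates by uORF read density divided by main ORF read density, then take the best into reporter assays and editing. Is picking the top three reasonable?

**Best answer:** That ranking may penalize your shortest candidates. Your inserts exclude the roughly 21–25 nt fragments protected by ribosomes with unfilled A-sites, present even in cycloheximide. These can be enriched around start codons, so tiny uORFs probably lose proportionally more reads than long ORFs do. Similar enrichment at stops and in leaders has support from just one lab.

Before choosing, sequence about 20–38 nt, make sure the short reads are in frame, and rank twice, using long reads alone and then both classes together. Labs get conflicting results and the shift could be small, so see whether your top three change.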